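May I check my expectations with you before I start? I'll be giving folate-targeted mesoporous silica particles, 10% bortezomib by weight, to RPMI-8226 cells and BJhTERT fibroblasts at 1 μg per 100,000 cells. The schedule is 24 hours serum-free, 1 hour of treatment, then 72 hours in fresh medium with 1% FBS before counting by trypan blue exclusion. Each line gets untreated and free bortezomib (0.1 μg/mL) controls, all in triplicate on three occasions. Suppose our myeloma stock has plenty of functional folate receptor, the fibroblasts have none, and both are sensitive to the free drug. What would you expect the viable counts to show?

Let's start with the dose. We have 0.1 μg of bortezomib per 100,000 cells, which matches the free control if the volume is 1 mL. An hour allows receptor binding and uptake, and internalised particles can keep releasing drug after the medium change.

Could the carrier itself reduce the counts? We would need toxicity at roughly 1 μg/mL after one hour, whereas mesoporous silica generally needs tens of μg/mL or more. Low serum may narrow that margin, but is unlikely to close it. Empty particles would confirm the attribution.

Next, a treat-and-wash design suits soluble drugs that leave with the medium, while particles can stick or leak. We should retain few by nonspecific sticking at this dose. Leakage would need to free an appreciable share of the load within the hour, which a formulation built for intracellular release should avoid, although simple uncapped adsorption might not.

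Finally, trypan blue relies on a representative single-cell suspension. Both lines can provide one if we collect floating and attached cells, and this little silica won't obscure them. Absolute viable counts will also capture losses from cells that have disintegrated.

So, with particles that hold their cargo in medium, we expect viable RPMI-8226 counts well below untreated, possibly approaching the free-drug result, and BJhTERT counts near their untreated level. Free bortezomib should reduce both. Growth will be modest in 1% FBS, so we compare each line with its own control.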